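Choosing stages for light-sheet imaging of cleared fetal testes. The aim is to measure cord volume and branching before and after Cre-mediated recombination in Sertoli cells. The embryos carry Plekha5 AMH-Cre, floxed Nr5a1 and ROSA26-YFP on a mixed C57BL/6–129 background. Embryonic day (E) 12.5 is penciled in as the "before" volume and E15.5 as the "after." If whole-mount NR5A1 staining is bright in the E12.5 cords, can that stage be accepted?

Bright NR5A1 does not show that Cre has yet to act. In this mouse system, the reporter is on in essentially every Sertoli cell by E12.5, which is earlier than expected. The protein is detectable at that stage and undetectable at E13.5. Results vary from lab to lab, so establish the schedule locally before booking the microscope.

Collect E12.5 and E14.5 testes with Cre, the reporter and wild-type Nr5a1. Immunostain for YFP and compare the fraction of Sertoli cells labeled. Any labeling at E12.5, even patchy, means Cre has acted.

If that stage is labeled and the onset is needed, try E11.5 and adjust until you find a negative stage. E11.5 may be labeled too, and it offers no cords to measure or to locate the newly differentiating Sertoli cells by.

To date protein loss, co-stain NR5A1 and YFP at E12.5 and E13.5 alongside Cre-positive controls with wild-type alleles. Score individual Sertoli cells, because Leydig and rete testis cells retain NR5A1.

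File the E12.5 volumes under "Cre active" unless your own staining shows otherwise.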